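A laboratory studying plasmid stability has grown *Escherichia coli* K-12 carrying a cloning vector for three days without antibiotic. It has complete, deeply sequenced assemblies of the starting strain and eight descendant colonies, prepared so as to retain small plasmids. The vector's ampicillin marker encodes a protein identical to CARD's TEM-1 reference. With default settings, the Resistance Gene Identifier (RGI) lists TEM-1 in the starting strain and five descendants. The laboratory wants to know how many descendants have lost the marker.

RGI's calls arise from aligning predicted proteins to references. An exact match earns the maximum bitscore M, and substitutions subtract some amount D. Given a cutoff C, the hit becomes Loose and is hidden when M − D < C, or D > M − C. A narrow margin can therefore conceal natural variants, which require Loose hits and a second tool to be checked.

This marker matches the reference exactly, so D = 0 and a retained copy passes. The default output suffices. Score three of eight descendants as having lost it, and record the versions used.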